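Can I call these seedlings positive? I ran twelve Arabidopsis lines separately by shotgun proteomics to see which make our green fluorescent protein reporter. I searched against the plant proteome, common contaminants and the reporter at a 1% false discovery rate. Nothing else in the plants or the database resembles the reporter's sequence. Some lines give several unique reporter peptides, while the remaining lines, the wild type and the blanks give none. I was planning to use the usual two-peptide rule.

Yes, go ahead with that rule. It becomes unreliable when you score one member of a family of similar proteins, because samples lacking the gene can still yield weak peptides assigned to it. In that case you would compare both exclusive-peptide coverage and abundance across samples.

Your reporter has no relatives to be confused with, and your controls show no sign of background. Call lines with at least two confidently identified unique peptides positive. Report the others as not detected, which leaves room for expression below your detection limit.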